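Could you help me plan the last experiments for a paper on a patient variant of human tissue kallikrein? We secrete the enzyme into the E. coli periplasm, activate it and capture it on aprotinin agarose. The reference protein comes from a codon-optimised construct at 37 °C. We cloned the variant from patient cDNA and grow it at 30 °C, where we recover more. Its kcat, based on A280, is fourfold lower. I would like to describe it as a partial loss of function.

Your priority is to remake the pair so that only the patient's substitution separates them. A disulphide-rich protease can show severalfold different apparent turnover purely through its codons and expression temperature. Aprotinin capture selects for binding, which does not guarantee full catalysis, so your fourfold gap remains unassigned.

First, edit that single codon into the reference construct. Next, compare reference enzyme grown at 30 and 37 °C, and adopt the temperature with the better specific activity regardless of recovery. Produce both proteins there in several independent batches, sharing the strain, induction, activation and purification. Increase the volume if the variant is scarce.

Titrate each batch if feasible, take kcat as Vmax/[active sites], and publish the active fractions too. If the deficit exceeds batch variation, repeat the pair at the other temperature. A ratio that holds would support your description.

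This behaviour is not well documented across proteases. You can test it in kallikrein by expressing the unmutated cDNA at 30 °C and comparing it with your present reference.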